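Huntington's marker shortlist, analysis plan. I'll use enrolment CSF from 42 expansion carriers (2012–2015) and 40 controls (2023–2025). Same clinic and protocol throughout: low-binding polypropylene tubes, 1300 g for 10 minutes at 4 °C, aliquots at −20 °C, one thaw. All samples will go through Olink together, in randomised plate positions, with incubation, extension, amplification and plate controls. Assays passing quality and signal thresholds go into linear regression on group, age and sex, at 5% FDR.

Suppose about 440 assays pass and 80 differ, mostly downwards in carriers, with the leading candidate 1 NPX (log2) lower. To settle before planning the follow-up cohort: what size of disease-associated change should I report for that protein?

Suppose the follow-up finds nothing, although every Olink control passed. I'd work back to the freezer, because those controls and the plate randomisation only cover events after thawing. Carrier samples are 8 to 13 years older than control samples, with no overlap, and were kept at −20 °C. At that temperature, concentrated unfrozen pockets allow oxidation, aggregation and some proteolysis, and losing either antibody's epitope loses the signal.

Could that produce 1 NPX? Halving over a decade takes only about 7% loss a year, which is quite plausible for a susceptible CSF protein. The mostly downward shifts fit that too. Disease could lower some proteins, but I can't separate the causes by adding storage time to the regression, because it nearly duplicates group. Even a flat trend within carriers could mean that losses had plateaued.

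I wouldn't report any disease-associated effect size. I'd describe a roughly twofold lower signal, confounded with storage and probably at least partly caused by it, and I wouldn't power the follow-up on it. First I'd measure the candidate in newly collected carriers and concurrent controls stored at −80 °C, or against control CSF from 2012–2015 kept identically.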